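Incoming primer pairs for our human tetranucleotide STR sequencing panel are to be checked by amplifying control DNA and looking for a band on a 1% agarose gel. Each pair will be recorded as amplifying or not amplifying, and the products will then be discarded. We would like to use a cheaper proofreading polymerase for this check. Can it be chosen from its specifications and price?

Similar polymerases, each in its own buffer, can differ twofold in STR stutter. That matters when their copies are sequenced, as in SiMSen-Seq barcoding. These products are only scored for a band and thrown away.

1. Choose on price and specifications, because molecules four bases short run within the same band and cannot change the verdict.
2. Follow the supplier's buffer and annealing guidance, so that working primers amplify.
3. Include positive and no-template controls to reveal failed or contaminated reactions, and proceed with the cheaper enzyme.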